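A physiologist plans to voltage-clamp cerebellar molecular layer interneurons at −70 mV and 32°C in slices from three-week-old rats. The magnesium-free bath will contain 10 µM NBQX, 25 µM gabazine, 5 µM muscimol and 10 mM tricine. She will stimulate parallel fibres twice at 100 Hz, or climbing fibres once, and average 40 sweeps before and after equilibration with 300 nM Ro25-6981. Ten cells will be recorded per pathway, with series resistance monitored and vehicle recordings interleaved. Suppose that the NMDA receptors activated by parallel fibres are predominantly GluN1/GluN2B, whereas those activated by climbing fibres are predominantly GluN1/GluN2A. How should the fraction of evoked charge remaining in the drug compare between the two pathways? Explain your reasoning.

I'll start with the released glutamate, which reaches these interneurons' NMDA receptors largely by spillover. Without magnesium they conduct at −70 mV, and tricine removes the trace zinc that would suppress GluN2A receptors. Could other currents enter the integral and look drug-resistant? To erase the contrast, they would have to carry most of the parallel fibre charge. I find that unlikely: 10 µM NBQX blocks nearly all AMPA current, gabazine should suppress evoked GABA-A current despite the muscimol, and two stimuli should recruit little slow metabotropic current. Any steady muscimol current is subtracted with the baseline.

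Next I follow the drug. At 300 nM, equilibrated Ro25-6981 strongly inhibits GluN1/GluN2B while largely sparing GluN1/GluN2A. Its inhibition is allosteric and incomplete, and can weaken at low glutamate concentrations, so spillover responses may retain some charge. I would expect that to soften the block without abolishing the difference.

I therefore expect a much smaller fraction of charge to remain for parallel fibres, roughly 20 to 40%, than for climbing fibres, roughly 80 to 100%, relative to vehicle. Normalizing each response to its own baseline handles the different stimulus numbers, so the contrast should reflect subunit composition.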